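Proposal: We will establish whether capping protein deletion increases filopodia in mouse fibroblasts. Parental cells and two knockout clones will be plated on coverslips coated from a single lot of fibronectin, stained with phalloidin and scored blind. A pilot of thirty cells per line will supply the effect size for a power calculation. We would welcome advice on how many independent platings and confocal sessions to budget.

Review: Both the pilot and the full experiment inherit one standardized condition that can influence the trait being counted. If that condition suppresses the difference of interest, a power calculation will demand enormous numbers, and collecting them will only lend confidence to a misleading negative.

The condition at issue is the highly adhesive coverslip. Your knockouts respond to it with more and larger focal adhesions and a mass of stress fibers, and their membranes are probably under too much tension to protrude. Expect a pilot effect near zero, which might persuade you to abandon a sound hypothesis.

Fibronectin can conceal filopodia that these knockouts form in abundance on uncoated glass or poly-L-lysine, so adhesiveness has to become a factor in the design before you set the sample size. Budget for three lines on three surfaces, or nine conditions per plating, with serum held constant. Use an initial session to compare 3, 6 and 18 hours, choosing the first time at which every line is attached and parental spreading has settled. Reserve another for live imaging to distinguish filopodia from retraction fibers.

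There is no dependable effect size for the weaker surfaces. I suggest three independent pilot platings for a rough estimate of effect and variability, then powering the study to test whether the knockout minus parental difference varies with substrate.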